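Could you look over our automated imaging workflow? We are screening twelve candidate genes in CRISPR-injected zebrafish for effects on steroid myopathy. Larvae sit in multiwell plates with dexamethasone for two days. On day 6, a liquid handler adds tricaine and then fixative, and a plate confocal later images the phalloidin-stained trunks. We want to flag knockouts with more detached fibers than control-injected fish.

Insert one hour at 39 °C immediately before the tricaine dispense. Warmth stimulates swimming, whereas idle larvae probably strain their fibers too little to expose weakness. Your present workflow could therefore miss real hits.

Measure the temperature inside edge and center wells, match volumes, and include vehicle and unheated plates. These conditions are not widely validated, so adjust the duration until dosed control-injected fish show mild detachment and undosed ones show almost none. Check that knockouts swim as much as controls, fix promptly, and rank genes by detachment under heat challenge.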